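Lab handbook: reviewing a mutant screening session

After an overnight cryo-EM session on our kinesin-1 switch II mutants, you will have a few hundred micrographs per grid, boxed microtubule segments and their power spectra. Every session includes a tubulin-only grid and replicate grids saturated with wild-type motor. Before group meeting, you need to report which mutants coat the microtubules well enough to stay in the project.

1. Do not rank coverage by the 80 Å layer line. Wobbling heads weaken it just as missing heads do, even after normalization to 40 Å.
2. Align and sum segments from all undamaged microtubules, because choosing well-coated ones inflates coverage. Log the damaged fraction.
3. Average along the axis and scale to the tubulin wall. Match defocus and protofilament number so that profiles are comparable.
4. Integrate the density outside the wall, M, over a generous band, because movement spreads density and flattens peaks.
5. Report C = (M − M_bare)/(M_saturated − M_bare), bootstrapping over micrographs. This score is provisional, so test it on the controls and take the cutoff from the scatter among saturated grids.
6. Keep mutants with substantial density and a faint line, marked "bound, disordered". They pass on coverage, although high resolution may be out of reach.
7. Confirm these and any borderline rejections by co-sedimentation, since averages can miss very mobile heads. Use the grid's buffer and nucleotide, with a microtubule-free tube to reveal motor that pelleted on its own.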